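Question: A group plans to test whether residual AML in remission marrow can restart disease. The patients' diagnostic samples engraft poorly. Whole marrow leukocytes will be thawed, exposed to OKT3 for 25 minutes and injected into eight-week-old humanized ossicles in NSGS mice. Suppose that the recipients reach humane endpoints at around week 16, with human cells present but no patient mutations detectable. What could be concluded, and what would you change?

Model answer: The experiment seeks a rare, slow population in a mixture containing a potentially fast one, which has been targeted but not physically removed. If targeting merely marks cells for the host to clear, those delivered into a niche probably have a better chance of surviving than those in the circulation. Their growth can end an assay before the slow population becomes visible.

The fast cells here are T cells. After local injection of poorly engrafting AML, they can escape OKT3 and cause graft-versus-host disease. Extending this to remission marrow is a suspicion, and results are mixed between laboratories even for ordinary AML samples. It would nevertheless explain both the illness and the unmutated human cells. Concluding that the marrow lacks leukemia-initiating cells could therefore be a false negative.

The group should stain the human cells for CD3, with 1% or more in blood indicating T-cell expansion. While OKT3 is its only control, it should inject intravenously, because AML colonizes established ossicles about as well that way without irradiation. Cells should receive 1 µg per million for 15–30 minutes and go in unwashed. Mice should be bled monthly to verify T-cell control and kept for about 30 weeks if healthy, after which myeloid cells sorted from each ossicle should be tested for the patient's mutations.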